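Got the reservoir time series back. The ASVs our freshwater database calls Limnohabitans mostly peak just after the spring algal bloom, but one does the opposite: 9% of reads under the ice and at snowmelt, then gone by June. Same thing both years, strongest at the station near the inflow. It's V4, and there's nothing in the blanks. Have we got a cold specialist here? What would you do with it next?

Possibly, but my first bet is that it's being washed in. A peak at snowmelt that is strongest near the inflow fits a stream or soil population, and cold inflow can spread just beneath the ice with little mixing. Two years and clean blanks make the pattern convincing, but don't show that it grows there.

I'd work through these in order.

1. Check the name. V4 separates Limnohabitans poorly from relatives such as Rhodoferax and Polaromonas, both common in cold water. Compare the ASV against SILVA and type strains, and see where identical sequences have been found. Check its tribe too, because Lhab-A2 appears to mix true Limnohabitans with Polaromonas relatives from snow, ice and streams. Database alignment errors can hide that split, so realign the ASV, the tribe's references and all neighbouring genera together in MAFFT, and see which group it joins in a tree.
2. Use your existing data. Tracking discharge and soil taxa suggests import, whereas rising under the ice during low flow suggests growth. Scale by cell counts or 16S qPCR if you can, since 9% of a sparse winter community may be few cells.
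3. Sample the stream, inflow station and open water from before ice cover through June. A high abundance upstream that fades into the reservoir supports import.
4. Test growth. Dilute winter water tenfold in sterile reservoir water, after removing grazers with a 1.2 µm filter, and follow the ASV's absolute abundance in triplicate at 4, 12 and 20 °C.

If it does best in the cold, try dilution culturing for an isolate. Until then, I'd call it a winter-associated Comamonadaceae ASV.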